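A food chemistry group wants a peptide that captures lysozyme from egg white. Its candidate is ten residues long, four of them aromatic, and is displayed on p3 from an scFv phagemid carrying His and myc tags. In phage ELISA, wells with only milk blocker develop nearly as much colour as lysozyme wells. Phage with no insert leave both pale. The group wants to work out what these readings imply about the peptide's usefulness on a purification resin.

Start with what produces the colour. The detection antibody reports retained virions, whatever holds them there. Below saturation, we can write approximately:

Target signal = target recognition + background.

Background = V + P + L + C.

Here V comes from the virion and detection reagents, P from the peptide alone, L from the linker alone, and C from peptide and linker together. This is bookkeeping and assumes no mechanism.

Insert-free phage measure V + L. Their pale wells therefore leave P + C unexplained. Calling the peptide nonspecific assumes that C is zero, yet a short aromatic peptide joined to roughly 25 residues of tags and spacers can produce substantial background through that combination. The resin will carry no such linker, so the distinction matters.

An unrelated clone removes both P and C, while extra blockers still test the same fusion. To separate the terms, you must hold the peptide constant and change the linker. The procedure follows.

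1. Delete the tags and intervening amber codon by inverse PCR to give signal peptide, peptide, three alanines and p3. Add no flexible linker. Anti-phage detection will still work.
2. Prepare long and short versions, plus insert-free phage for both, and match their virion concentrations.
3. Run dilution series of all four on lysozyme and milk-only wells.
4. If milk binding drops and lysozyme binding survives, the background depended on the fusion. Keep the peptide in the short vector. If milk binding stays, investigate affinity for plastic or milk components. Extend the spacer only if lysozyme binding disappears.
5. Couple synthetic peptide to the resin and check that it separates lysozyme from other egg proteins.

Support for this effect is limited, and whether length, tags or the amber codon causes it is unresolved. Step 3 establishes whether it applies to this peptide.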